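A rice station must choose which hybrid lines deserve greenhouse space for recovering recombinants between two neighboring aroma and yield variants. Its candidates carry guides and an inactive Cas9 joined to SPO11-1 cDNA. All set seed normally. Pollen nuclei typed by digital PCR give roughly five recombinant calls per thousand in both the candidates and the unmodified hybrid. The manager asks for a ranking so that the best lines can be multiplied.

**1. Where do these recombinant calls come from?**

Some arise from meiotic crossovers, and others from mistyping. Errors contribute around one to four calls per thousand, so they could explain much of the station's signal. To measure them, combine pollen from the two parents, which cannot contain recombinants between their alleles, and process it with the candidates and the unmodified hybrid. Use only probes that distinguish alleles cleanly. Put 1,000–2,000 nuclei in each 26,000-partition well, allowing for about 80% to go ungenotyped.

**2. Are the present candidates worth ranking?**

They probably are not. A rice cDNA fusion can lack function even with a sound reading frame and a suitable promoter, so little stimulation is expected. Normal seed set is uninformative while native SPO11-1 is present.

The station should remake the fusion from genomic DNA with its introns. It should transform callus from a spo11-1 heterozygote's seeds, identify homozygous mutants, and require restored fertility relative to dCas9-only plants. Anthers should be checked for intact fusion, because a released SPO11-1 fragment might also restore fertility. Many new hybrid events should then be screened for full-length protein, accumulation of each guide and target occupancy by ChIP-qPCR. Few are likely to pass everything.

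**3. What would justify multiplying a line?**

A line needs a corrected increase that is inherited. Express each count per genotyped nucleus, and compute (candidate − mixture)/(unmodified − mixture). List the uncorrected ratio beside it, recognizing that it understates real differences. Propagate error from all three samples, since a small denominator can make an unimpressive line look striking.

Retest descendants that remain heterozygous across the interval, with guide-free siblings carrying the fusion for comparison. Confirm the baseline by dividing recombinant chromosomes in an F2 by twice the number of plants. Support for this approach is sparse and differs among laboratories, so the station's own retest should decide, and it may find that no line qualifies.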